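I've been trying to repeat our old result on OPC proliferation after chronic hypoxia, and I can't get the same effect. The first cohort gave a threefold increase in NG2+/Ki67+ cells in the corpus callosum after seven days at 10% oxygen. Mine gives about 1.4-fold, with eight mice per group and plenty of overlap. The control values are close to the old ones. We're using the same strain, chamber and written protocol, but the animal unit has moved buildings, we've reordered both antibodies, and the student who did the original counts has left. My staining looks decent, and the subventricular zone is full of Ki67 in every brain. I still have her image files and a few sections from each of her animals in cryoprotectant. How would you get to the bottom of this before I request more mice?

Start by recounting her images blind, mixed with yours. My first suspect is scoring: hypoxia drives angiogenesis, and dividing pericytes are also NG2+/Ki67+, so including them would inflate the hypoxic count while barely changing controls. Match callosal level and denominator, and check whether one or two animals drove her result.

If her images give you about 1.4-fold, the difference is counting. If they still give threefold, stain her spare sections alongside yours, adding Olig2 or Sox10 and a vessel marker such as CD31. Dividing microglia can also label for NG2 and stay branched, so a recount won't exclude them. They may not contribute in hypoxia, but check with Iba1 if nonvascular NG2+/Ki67+ cells lack the lineage marker. Test the panel on your tissue first. If her effect shrinks on restaining, suspect antibodies, field selection, pericytes or microglia, using her subventricular zone to check for storage damage. Your own bright subventricular zone makes Ki67 failure unlikely, but doesn't validate the new NG2.

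If her tissue still gives threefold in confirmed OPCs, the cohorts really differed. Check the chamber with an independently calibrated oxygen meter, then compare door openings, age, sex and time in room air before perfusion. Weight or hematocrit records may reveal milder hypoxia since the move.

Only then request mice, powered for the smaller effect, since first estimates often run high.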